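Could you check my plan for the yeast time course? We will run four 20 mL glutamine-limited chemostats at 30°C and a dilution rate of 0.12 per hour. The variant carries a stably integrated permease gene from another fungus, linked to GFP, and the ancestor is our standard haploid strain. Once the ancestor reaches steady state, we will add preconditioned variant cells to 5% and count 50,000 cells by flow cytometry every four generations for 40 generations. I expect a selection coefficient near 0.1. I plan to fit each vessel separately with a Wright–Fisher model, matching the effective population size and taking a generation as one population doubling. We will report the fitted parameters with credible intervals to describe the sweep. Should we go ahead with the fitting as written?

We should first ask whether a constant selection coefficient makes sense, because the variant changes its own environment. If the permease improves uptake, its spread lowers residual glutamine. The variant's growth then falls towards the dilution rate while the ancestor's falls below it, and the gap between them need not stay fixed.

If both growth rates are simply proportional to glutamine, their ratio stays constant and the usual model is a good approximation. Nothing stated suggests a large departure from that, and one coefficient would still summarise the average advantage over the sweep.

What, then, must the fit estimate, and could discrete generations distort it? The ancestor cannot acquire a foreign gene by mutation, so every variant cell descends from those we add. That leaves only the starting frequency and the selection coefficient, which are essentially the intercept and slope of log odds against time. We observe both directly. Taking a generation as one doubling, or 0.693/0.12 = 5.8 hours, just sets the slope's units. Seeding at 5% of a steady-state culture also supplies far too many cells for drift to matter.

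Will we see enough of the rise? Starting odds of 5/95 = 0.053, multiplied by exp(0.1 × 40) = 54.6, give about 2.9, or a frequency of 74%. Sampling every four generations covers that range well.

We should go ahead with the fitting as written. We can be confident that it will describe the sweep adequately, and the four separate fits will show how reproducible the coefficient is.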